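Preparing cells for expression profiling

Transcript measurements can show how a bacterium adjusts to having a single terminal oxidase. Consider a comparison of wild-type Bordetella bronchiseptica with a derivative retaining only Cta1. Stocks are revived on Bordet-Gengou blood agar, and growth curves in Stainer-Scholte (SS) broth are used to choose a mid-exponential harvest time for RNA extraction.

Obtaining exponential cells requires an intermediate plate. This mutant does not grow when moved directly from blood agar to SS broth, but passage on solid SS allows roughly wild-type growth. Restreak both strains on identically supplemented SS with 1.5% agar, incubate at 37°C until colonies form, and start each broth from one colony. Treating them alike keeps differences in prior medium out of the expression comparison. The effect is unexplained and described in just one background, so confirm it with equal inocula from both agars before committing samples to RNA extraction.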